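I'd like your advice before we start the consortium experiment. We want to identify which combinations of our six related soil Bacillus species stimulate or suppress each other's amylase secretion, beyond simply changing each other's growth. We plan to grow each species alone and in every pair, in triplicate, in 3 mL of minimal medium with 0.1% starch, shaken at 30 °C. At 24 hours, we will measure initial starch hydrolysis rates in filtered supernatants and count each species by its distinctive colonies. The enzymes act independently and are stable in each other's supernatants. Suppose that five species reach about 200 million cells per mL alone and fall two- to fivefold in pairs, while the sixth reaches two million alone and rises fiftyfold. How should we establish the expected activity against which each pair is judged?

My first thought is to multiply each species' activity per cell in monoculture by its count in the pair, then add the two. Independent, stable enzymes justify the addition, and initial rates should scale with enzyme amount. But the multiplication assumes that activity per cell stays constant as growth changes.

Could I get apparent stimulation from growth alone? The sixth species rises to 2 million × 50 = 100 million cells per mL. Bacillus amylase secretion often depends on density, nutrient depletion and entry into stationary phase, so its sparse monoculture might secrete almost nothing, while any culture at 100 million secretes plenty. I would then credit the partner with induction when it only supported growth. I would also be multiplying any error in a faint reading by fifty.

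The other five fall to between 200/5 = 40 million and 200/2 = 100 million. Lower secretion at those densities could mimic suppression or conceal real stimulation. Neither triplicates nor accurate colony counts would separate these explanations, so I need monocultures at the densities reached in pairs.

Harvesting earlier would give me lower densities, but would change accumulation time and could not bring the sixth species up. Varying inoculum and nutrient supply seems better, although nutrients can themselves regulate amylase.

I would therefore build a 24-hour activity-versus-density curve for each species alone, covering 40 to 200 million for the five and 2 to at least 100 million for the sixth, keeping starch constant and avoiding glucose. Each pair's expectation is the sum of the two curve values at its observed counts.

As precautions, I would reach the relevant densities in two different ways to check that activities agree, and label pairs unresolved wherever they disagree or the density is unreachable. I am fairly confident this is the better baseline, and I expect some apparent interactions, especially with the sixth species, to shrink against it.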